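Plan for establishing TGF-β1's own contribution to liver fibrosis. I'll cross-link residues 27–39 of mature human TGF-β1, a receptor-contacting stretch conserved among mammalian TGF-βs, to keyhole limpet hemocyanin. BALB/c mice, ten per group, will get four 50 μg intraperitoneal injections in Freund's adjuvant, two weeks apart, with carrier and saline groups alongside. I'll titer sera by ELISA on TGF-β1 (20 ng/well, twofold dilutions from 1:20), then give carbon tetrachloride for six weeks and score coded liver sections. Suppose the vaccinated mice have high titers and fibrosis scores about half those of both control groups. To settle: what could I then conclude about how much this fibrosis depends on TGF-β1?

Let's follow the antibody, starting with the peptide that elicits it. Residues 27–39 read DLGWKWIHEPKGY. That stretch is identical in TGF-β2 and differs in TGF-β3 by one conservative change, isoleucine to valine. Its conservation helps our antibodies recognize mouse TGF-β1, but gives them almost nothing with which to tell the isoforms apart. Coupling it to hemocyanin adds no selectivity, although the carrier group does account for responses to the carrier and adjuvant.

Next we take serum to the ELISA. With only TGF-β1 on the plate, antibodies that bind all three isoforms look just like specific ones. We also count antibodies that recognize protein distorted by the plastic, so titer need not mean neutralization. Halved fibrosis against both controls makes real activity plausible, but we cannot tell how much ligand escapes.

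Now we follow the antibody into the liver, where it can meet all three isoforms. Anything blocking this receptor-contacting stretch on TGF-β1 will probably block it on the others too. Could we ignore that because TGF-β1 is usually the most abundant? Only if the others contributed little, which is part of what we are trying to establish. TGF-β2 is expressed in injured liver, and both other isoforms can drive fibrogenic signalling through the same receptors. The final score merges all these effects.

We could therefore conclude that vaccination against a shared TGF-β epitope roughly halves the fibrosis score, probably by inhibiting several isoforms. We could not assign that half to TGF-β1, or even treat it as a bound, since cross-reactivity could inflate it and incomplete blockade could shrink it. We should test the sera for neutralization of each isoform in a reporter assay, expecting cross-reactivity. To isolate TGF-β1's contribution, we need a validated TGF-β1-selective antibody against an isotype control, or inducible Tgfb1 deletion, with reduced liver phospho-SMAD2 confirming inhibition.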